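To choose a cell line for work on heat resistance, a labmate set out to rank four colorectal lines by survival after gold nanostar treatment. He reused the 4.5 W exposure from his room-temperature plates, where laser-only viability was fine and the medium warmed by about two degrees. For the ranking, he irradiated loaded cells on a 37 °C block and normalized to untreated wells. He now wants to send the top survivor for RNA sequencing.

The sequencing should wait, because this ranking may reflect injury from the beam alone. At 37 °C, the harmless power can be three to five times lower, however benign a dose calculated from two degrees of warming appears. He should presume 4.5 W is damaging. The exact shift is uncertain, so each line needs testing without nanostars on the warm block, from 0.45 W upward in 0.45 W steps, against unirradiated wells warmed equally long. He should then repeat the ranking below the lowest power that reduces any line's next-day viability.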